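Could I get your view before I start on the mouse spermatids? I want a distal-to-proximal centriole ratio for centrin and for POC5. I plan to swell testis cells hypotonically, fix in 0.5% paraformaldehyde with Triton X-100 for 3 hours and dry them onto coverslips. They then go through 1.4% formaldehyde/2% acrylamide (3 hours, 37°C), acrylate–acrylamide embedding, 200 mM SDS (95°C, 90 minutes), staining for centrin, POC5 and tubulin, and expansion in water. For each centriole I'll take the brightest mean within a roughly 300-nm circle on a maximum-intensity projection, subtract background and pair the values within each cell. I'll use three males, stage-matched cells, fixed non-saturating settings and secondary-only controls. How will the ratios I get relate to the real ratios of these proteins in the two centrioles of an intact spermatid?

A spermatid first swells, then loses its membranes to Triton while dilute formaldehyde slowly crosslinks it. Soluble centrin escapes within minutes, and active remodelling stops, so the three hours allow extraction but no further development. Could one centriole lose more? A loosely bound pool could, but centrin and POC5 belong to a microtubule-bound inner scaffold that generally withstands detergent. Reversing a twofold enrichment would require the richer centriole to lose over half its protein while its neighbour lost none, which is unlikely.

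The retained molecules are next anchored, denatured and pulled apart. Anchoring and labelling are incomplete, but both centrioles present the same epitopes to the same reagents, so shared losses cancel. Denaturation also removes much of the crowding that could hide epitopes unequally. Modest residual differences would matter mainly for ratios near one.

Finally, the circle samples only the brightest region of a projection. A longer or wider centriole can contain more protein without being brighter, and orientation adds scatter.

The ratios should therefore reasonably track the real relative local abundance of bound centrin and POC5, preserving the direction and approximate size of substantial differences. They should be reported as peak-intensity ratios, since total protein per centriole would require integrating over each whole volume.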